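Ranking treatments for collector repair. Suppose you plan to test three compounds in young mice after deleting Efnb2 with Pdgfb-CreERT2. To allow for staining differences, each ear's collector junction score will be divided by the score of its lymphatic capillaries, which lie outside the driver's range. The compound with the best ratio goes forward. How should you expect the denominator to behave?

Compare those capillaries with control littermates' capillaries before dividing by their score. Expect it to shift, since spared buttons in juvenile ears look disorganized two weeks after this deletion, probably secondary to collector damage.

1. Induce Cre-positive control littermates alongside the mutants, to obtain an independent baseline.
2. Stain for VE-cadherin and LYVE1, and locate blind ends, because mutant collectors also gain LYVE1.
3. Score matching capillaries on coded slides, so expectations cannot influence you.
4. If the groups differ, drop the ratio, which could hide damage, and rank compounds against control collectors.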